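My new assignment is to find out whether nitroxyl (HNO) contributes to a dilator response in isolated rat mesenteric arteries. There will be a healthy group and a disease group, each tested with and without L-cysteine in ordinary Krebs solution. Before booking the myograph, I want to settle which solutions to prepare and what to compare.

The choice that matters most is putting EDTA in everyone's buffer. In chelator-free Krebs, healthy rat mesenteric arteries go on relaxing to the known HNO donor Angeli's salt despite 3 mM cysteine added five minutes before. Diabetic arteries show clear inhibition in the same solution. I could therefore mistake a failed assay in my controls for a change of mediator in disease.

I'll collect whole curves and accept a drop in either pEC50 or maximal relaxation as inhibition, which would favour HNO involvement without proving it.

Can I be sure this will work? I can count on EDTA bringing back cysteine's effect against Angeli's salt in healthy arteries of this type. Carrying that over to my dilator is less secure, and roughly 26 µM is just a customary amount to try and then tune. So each group gets its own Angeli's salt curves, with and without 3 mM cysteine, in the final buffer. If neither parameter falls, my assay is missing HNO. I'm booking those controls as the first sessions.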